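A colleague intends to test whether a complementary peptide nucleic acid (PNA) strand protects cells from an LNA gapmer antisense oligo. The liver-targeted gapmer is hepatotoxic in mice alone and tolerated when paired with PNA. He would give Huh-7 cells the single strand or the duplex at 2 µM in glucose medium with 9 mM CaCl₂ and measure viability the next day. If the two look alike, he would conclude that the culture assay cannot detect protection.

This design gives the PNA very little damage to prevent. In Huh-7 cells dosed through calcium enrichment, one such gapmer causes only weak toxicity in glucose and markedly more death in galactose, where its PNA duplex is harmless. Its toxicity at 2 µM takes about two days to emerge, with cell loss by three, so a next-day negative is also uninformative.

He should use glucose-free medium supplemented with 10 mM galactose, 10% fetal bovine serum and 9 mM CaCl₂, and read viability at 72 hours. The evidence covers a single sequence, so he should keep matched glucose wells on the plate to see whether his behaves the same way. Each medium needs untreated cells, the toxic single strand, the duplex and a single-stranded gapmer that animals tolerate. That last control reveals whether the conditions make even a safe single strand harmful.

After subtracting cell-free blanks, he should normalize to untreated cells in each medium. If untreated or tolerated wells decline, he should adjust medium, calcium or dose. He should then judge protection in whichever medium better separates the toxic and tolerated single strands.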